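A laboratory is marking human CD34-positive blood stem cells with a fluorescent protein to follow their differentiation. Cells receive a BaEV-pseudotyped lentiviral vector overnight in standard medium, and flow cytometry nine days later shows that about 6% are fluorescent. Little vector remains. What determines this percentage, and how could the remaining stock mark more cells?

A cell becomes fluorescent when a particle meets it, engages a receptor, enters and integrates. If successes are independent, the positive fraction is f = 1 − exp(−mp), where m is particles per cell and p is each particle's chance of success.

Raising m spends vector for diminishing returns, so raise p. Provided cells express the envelope's receptor, p depends on viscosity, possibly through longer receptor contact. The optimum is empirical. In NK cells, moving from ordinary medium's 0.8 centipoise (cP) to 3 cP raises BaEV transduction roughly fivefold or more, while thicker medium works less well.

Therefore, use a viscometer at 37°C to find the methylcellulose concentration, c, giving 3 cP. The stock volume needed is final volume × c / stock concentration, counting cells and vector in the final volume. Incubate everything together for 24 hours without commercial enhancers, then wash.

Evidence in stem cells is preliminary. Split one donor's cells between plain and thickened medium, and compare viable fluorescent cell counts on day nine, when passively transferred protein has faded.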